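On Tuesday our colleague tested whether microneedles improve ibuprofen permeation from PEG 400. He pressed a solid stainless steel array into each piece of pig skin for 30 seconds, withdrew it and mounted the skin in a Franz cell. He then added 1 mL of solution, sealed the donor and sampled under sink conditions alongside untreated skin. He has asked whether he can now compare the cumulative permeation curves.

The comparison can proceed. Liquid donors cause trouble when hydrogel needles have to remain in the skin to swell and carry the drug. Those can slip out under a loose permeable weight, so they call for an open grid clamped above a spacer. Here the needles were steel and were deliberately removed before dosing, which leaves nothing to hold in place. The solution reaches the punctures directly, and his ordinary assembly was appropriate. He should correct for the volume removed at each sampling and compare treated with untreated skin as usual.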